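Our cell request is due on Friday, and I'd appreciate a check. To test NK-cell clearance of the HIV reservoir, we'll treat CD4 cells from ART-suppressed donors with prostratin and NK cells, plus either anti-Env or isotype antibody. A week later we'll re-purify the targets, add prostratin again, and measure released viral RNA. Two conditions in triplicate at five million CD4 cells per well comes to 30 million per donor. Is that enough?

An agonist alone can shrink the later readout: indolactam does in some donors, and prostratin might. Whatever the mechanism, you need vehicle and prostratin-only arms for each donor, re-stimulated like the others, to see it. That makes 60 million cells.

The isotype wells must also retain enough signal, relative to noise, to show your expected decrease. If they do, accept the comparison as the antibody's added effect on inducible RNA. If not, a null is inconclusive, and doubling the replicates is a sensible first attempt. Request 180 million per donor, freezing 120 million for that repeat.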